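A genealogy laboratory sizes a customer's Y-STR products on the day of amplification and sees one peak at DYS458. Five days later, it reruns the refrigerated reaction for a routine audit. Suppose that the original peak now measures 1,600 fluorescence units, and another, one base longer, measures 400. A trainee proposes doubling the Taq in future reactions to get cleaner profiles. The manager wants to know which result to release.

Question 1. What probably happened, and to how much of the product?

Answer. Taq remained active at 4°C and added a second untemplated base to the normally A-tailed allele, N. From the heights, the converted fraction is H(N+1)/[H(N) + H(N+1)] = 400/2,000, or 20%. The manager should release the original result. With more time or warmth, the longer peak could take over and pass for a microvariant.

Question 2. Would the trainee's proposal help?

Answer. It would probably make matters worse. More enzyme remedies incomplete tailing, which appears at N−1, but it also drives excess addition. The same applies to prolonging the final extension, so neither should exceed what is needed to clear N−1.

Question 3. What should the laboratory do instead?

Answer. It should run one aliquot promptly and protect the remainder as soon as cycling finishes, using a −20°C freezer, three volumes of formamide or about 3 mM EDTA. Later treatment reverses nothing. Because susceptibility varies with primers and master mix and is not widely characterized, it should also compare protected and unprotected aliquots after five days. Conversion should rise only in the unprotected ones.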